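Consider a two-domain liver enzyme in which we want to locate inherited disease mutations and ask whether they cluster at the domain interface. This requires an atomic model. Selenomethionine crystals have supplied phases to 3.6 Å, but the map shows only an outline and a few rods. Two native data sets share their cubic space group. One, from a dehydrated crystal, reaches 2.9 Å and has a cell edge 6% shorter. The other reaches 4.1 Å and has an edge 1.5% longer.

Substantial cell shrinkage can accompany domain movements, which averaging with one rigid operator cannot correct. Begin cross-crystal averaging, therefore, with the closer 4.1 Å crystal, despite its poorer resolution. Mask tentative helices, supply the partner's amplitudes and sigmas, and refine from a near-identity operator. Next, cut out each domain's improved density and place it separately in the 2.9 Å data by molecular replacement. Build from the combined phases once both domains are interpretable, and check Rfree before mapping mutations. Evidence for this order is limited, so confirm that averaging actually improves connectivity.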